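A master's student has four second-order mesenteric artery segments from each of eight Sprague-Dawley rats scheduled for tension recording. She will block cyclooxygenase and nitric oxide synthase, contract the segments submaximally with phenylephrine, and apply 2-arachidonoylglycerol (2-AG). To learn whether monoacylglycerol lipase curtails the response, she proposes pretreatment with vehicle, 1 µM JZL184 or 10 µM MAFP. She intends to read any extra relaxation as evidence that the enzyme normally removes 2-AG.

**1. How do her relaxation values arise, and what else could produce them?**

Each value comes from a drop in tension: percentage relaxation = 100 × (contracted tension − current tension)/(contracted tension − baseline tension). The formula cannot tell which compound caused the drop. JZL184 above 300 nM and MAFP above 30 nM reportedly relax these vessels on their own, and she exceeds those levels about threefold and 300-fold. She risks false potentiation or too little contraction to work with. Restoring tension with phenylephrine would leave the inhibitor's action in place.

**2. How should she run the experiment?**

The crucial change is to use 300 nM JZL184 or 30 nM MAFP for 40 minutes before 2-AG. Covalent inhibition accumulates, so these amounts can enhance the response.

Beforehand, she should expose contracted segments to inhibitor alone or vehicle for as long as a curve takes, and reduce the concentration if the inhibitor lowers tone. Neither the size nor the threshold of the direct relaxation is well established, so this check needs repeating whenever conditions change.

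She then adds 2-AG cumulatively from 1 nM to 10 µM. Curves that plateau are compared by pEC50, which should be around 6.5 with MAFP. Otherwise she compares areas under the curves.

**3. How can she check a positive or negative answer?**

Enhancement should appear with both inhibitors, since MAFP is unselective, and neither should enhance anandamide. The 2-AG response depends on sensory nerve TRPV1, so it should almost vanish with 3 µM capsazepine, or after 10 µM capsaicin for 30 minutes and washout. Relaxation to the hydrolysis product arachidonic acid survives capsaicin.

Without enhancement, she should lengthen incubation or confirm inhibition before increasing the concentration. To confirm it, she incubates arterial homogenate with 1 µM deuterated 2-AG for 20 minutes and measures remaining 2-AG plus 1-AG by mass spectrometry. Little should remain unless hydrolysis is inhibited.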